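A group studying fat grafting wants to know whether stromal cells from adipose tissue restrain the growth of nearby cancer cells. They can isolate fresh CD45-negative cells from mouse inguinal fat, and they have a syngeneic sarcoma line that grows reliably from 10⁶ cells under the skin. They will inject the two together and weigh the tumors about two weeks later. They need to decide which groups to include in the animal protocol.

Most people would first mix equal numbers, then add more stroma if nothing happened. To see what that assumes, let r be stromal cells per tumor cell and W(r) the mean tumor weight. Suppression is S(r) = 1 − W(r)/W(0).

Finding S(1) near zero rules out an effect at lower doses only if suppression never declines as r rises. But a tumor's weight reflects the net action of several stromal subpopulations and the host, and nothing guarantees that. With fresh marrow stroma, suppression can be clear at r = 0.1, slight at 1 and gone at 2. Subpopulations might offset each other, although this is unproven. A search that starts at 1 and climbs can therefore miss the effect altogether, so the design must reach lower.

1. Fix the tumor dose at 10⁶ cells, and make 10⁵ stromal cells the primary comparison.
2. Assign about twelve mice each to ratios of 0, 0.1, 1 and 2. Consider 0.03 too, since the optimum may be lower.
3. Weigh tumors at about two weeks, and calculate S with a confidence interval. If a high ratio has already failed, try 0.1 before any other change. Cutting tumor cells alone would raise r.
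4. Confirm the best ratio independently, alongside an equal number of control cells, such as CD45-positive cells.
5. Once a dose works, fractionate, for example by CD31 and CD105.
6. Measure Ly6G-positive cells in tumors, since marrow stromal suppression can depend on them. Compare depletion with isotype treatment both with and without stroma, because depletion alone can shrink tumors.

Poor stromal persistence does not justify a higher dose, as the cells may act early.

Even for marrow, the evidence is thin and differs among laboratories. Fat-derived cells and sarcomas may behave differently, so let this fresh titration decide, and limit any negative conclusion to the doses tested.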